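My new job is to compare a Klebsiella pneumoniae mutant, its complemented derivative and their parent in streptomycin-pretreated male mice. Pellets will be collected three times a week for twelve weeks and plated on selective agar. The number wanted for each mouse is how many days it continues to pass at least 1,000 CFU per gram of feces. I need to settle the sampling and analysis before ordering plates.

Do I need gut contents too? They matter when a negative pellet is taken to mean clearance or failed internal rescue. Derivatives of one K. pneumoniae strain can stay inside mice like these for two to three months without showing up in feces.

But my outcome is time spent shedding above a stated level, and fecal culture measures that directly. A mouse that passes less than 1,000 CFU per gram is below the threshold whatever its cecum holds. Necropsy counts would not change its number.

So I'll weigh the pellets, homogenize them, and plate enough to put the detection limit comfortably below the threshold. I'll calculate CFU per gram as colonies times dilution factor times suspension volume, divided by plated volume and pellet mass. All groups will stay on the same schedule through week twelve. For each mouse I'll record the last sampling day at or above the threshold, treating those still above it at the end as censored.

I'll compare the groups on duration of shedding at that threshold and order plates for feces only.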